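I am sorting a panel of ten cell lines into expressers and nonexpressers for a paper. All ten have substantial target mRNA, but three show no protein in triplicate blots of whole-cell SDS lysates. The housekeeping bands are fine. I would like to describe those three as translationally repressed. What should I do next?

Your three negatives could be low expressers. Direct SDS lysis can miss part of a target, and neither replicates nor housekeeping bands would expose that.

Before pursuing translation, split each culture evenly and extract in 4% SDS sample buffer, adding 300 mM NaCl to one half. Match sonication, heating and cell equivalents, and run the pairs together. Should salt repeatedly improve a band that knockdown confirms, rescore the whole panel with it, since positives may strengthen too. Evidence beyond RGC-32 is lacking, so if the pairs match, simply report those three as undetectable in both buffers.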